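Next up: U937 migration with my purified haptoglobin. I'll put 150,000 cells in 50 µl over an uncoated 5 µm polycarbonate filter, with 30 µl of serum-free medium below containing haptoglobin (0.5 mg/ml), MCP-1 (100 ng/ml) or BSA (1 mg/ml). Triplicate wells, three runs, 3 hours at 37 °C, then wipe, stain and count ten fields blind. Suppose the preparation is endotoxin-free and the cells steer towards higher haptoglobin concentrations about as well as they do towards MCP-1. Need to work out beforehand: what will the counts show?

The straightforward expectation is that haptoglobin and MCP-1 will both put more cells on the underside of the filter than BSA does, and in broadly similar numbers.

The chamber only scores downward crossings, so cells that simply moved faster at random could also raise the count. Could that upset the prediction? It would matter if I were trying to prove steering from the counts alone, which would take a comparison with equal haptoglobin on both sides. Here I am starting from the assumption that the cells do steer. Any extra random motility would tend to add crossings in the haptoglobin wells, so it would not erase their lead over BSA. Nothing suggests an effect large enough to put them far above MCP-1 either. Haptoglobin is also much larger than MCP-1 and diffuses more slowly, so its gradient should last at least as well over the three hours.

The expectation holds. BSA should give a low background, and **haptoglobin should give counts clearly above BSA and roughly comparable to MCP-1**. Absolute numbers will vary with how well each batch of U937 cells migrates and stays attached, so I will average the fields and triplicate wells, then express each condition relative to BSA within its run. The ranking should be the same in all three runs: haptoglobin ≈ MCP-1 > BSA.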